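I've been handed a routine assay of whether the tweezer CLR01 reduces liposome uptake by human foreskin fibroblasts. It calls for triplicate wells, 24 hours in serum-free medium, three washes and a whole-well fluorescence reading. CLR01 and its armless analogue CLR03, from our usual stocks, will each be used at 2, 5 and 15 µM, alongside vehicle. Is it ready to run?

Specificity here rests on an analogue that is assumed to do nothing. Losing one activity doesn't remove every other, and a control that depresses the readout makes real inhibition seem small or nonspecific. CLR03 can do that by harming fibroblasts at concentrations where CLR01 leaves them healthy, so that control wells give less signal too.

But there has to be enough of it. In these cells, over 24 hours without serum, the loss of viability appears above 16.7 µM. My cells, medium and exposure are the same, and my highest dose is 15 µM. CLR01 is tolerated well beyond that.

Every pair therefore sits within the range where equal dosing is the right test of the binding cavity. I'll run it as written and compare the compounds dose for dose.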